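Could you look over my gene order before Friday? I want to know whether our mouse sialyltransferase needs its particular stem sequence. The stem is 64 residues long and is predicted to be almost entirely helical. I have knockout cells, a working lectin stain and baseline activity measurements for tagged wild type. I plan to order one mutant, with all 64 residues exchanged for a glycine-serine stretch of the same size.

Your stem is helical, so 64 flexible residues could stretch over twice as far as it does. That mutant might fail from excess length, which you would mistake for a sequence requirement. Order linkers of about 4, 34 and 64 residues, with 34 as your favorite. Compare their lectin staining and activity per amount of enzyme with wild type, then base your answer on the best performer. If any rescues fully, activity does not need the native sequence in your conditions. Halving is only a lightly tested guide, so try neighboring lengths if all three fall short.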